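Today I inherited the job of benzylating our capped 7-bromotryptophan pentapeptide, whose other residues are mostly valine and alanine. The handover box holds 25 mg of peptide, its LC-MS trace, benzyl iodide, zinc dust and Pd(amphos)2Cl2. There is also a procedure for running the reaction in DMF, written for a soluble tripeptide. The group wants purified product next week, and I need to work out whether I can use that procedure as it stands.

My peptide is greasier than that tripeptide, so will it even dissolve? If DMF leaves it suspended, I should expect a stalled coupling and plenty of bromine loss, and I cannot count on heating my way out.

DMSO should dissolve it, and the chemistry tolerates DMSO. Going all the way to neat DMSO would probably cost me product, though, so DMF stays in the majority. I will check dissolution in dry 3:2 DMF/DMSO at working concentration and run small portions in both 3:2 and 3:1. Those proportions are only lightly tested, and my 7-bromo isomer is likely to be slower than a 6-bromo one.

Each argon-filled vial gets 4.4 equivalents of activated dry zinc and 10 mol% catalyst, then solvent, six equivalents of iodide and the degassed peptide solution. I will stir them hard at 40 °C for 24–48 hours.

Vanishing bromide will not prove success. I will integrate bromide, product and the debrominated peak, 78 Da lighter, separately at 220 nm, and commit the rest to whichever mixture gives more product.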